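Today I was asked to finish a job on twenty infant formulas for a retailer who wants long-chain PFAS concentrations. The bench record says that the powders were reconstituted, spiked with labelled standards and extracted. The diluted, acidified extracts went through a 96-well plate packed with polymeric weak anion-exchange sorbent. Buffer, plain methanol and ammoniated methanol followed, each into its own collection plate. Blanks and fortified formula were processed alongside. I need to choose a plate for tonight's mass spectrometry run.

Could the plain methanol have carried off the analytes? That would be a real concern with primary-secondary amine magnetite, where an organic solvent can elute long-chain PFAS unaided and the supposed wash may contain most of the sample. But the record specifies polymeric weak anion-exchange sorbent. After acidic loading, it stays positively charged in methanol and keeps hold of the acids until ammonia neutralises it. The ordinary choice is right, and I will run the ammoniated methanol plate.

I will concentrate those eluates under nitrogen, make them up in our injection solvent, and use polypropylene vessels with fluoropolymer-free seals. I will quantify against the labelled standards and convert to nanograms per gram of powder using the recorded weights and reconstitution volumes.

The controls already on the plate are sufficient for routine acceptance. I want clean blanks, corrected spike recoveries between 70 and 120%, and replicate relative standard deviations under 20%. If those pass, I can report the results without spending instrument time on the two wash plates.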